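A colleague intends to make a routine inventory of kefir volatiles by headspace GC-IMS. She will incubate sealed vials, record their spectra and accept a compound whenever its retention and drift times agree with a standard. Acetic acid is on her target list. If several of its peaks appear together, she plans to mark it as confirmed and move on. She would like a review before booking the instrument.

The weak point is treating several matching peaks as proof of one compound. Two compounds can supply the pattern between them. On one 5%-phenyl setup, ethyl acetate lies very near two of acetic acid's positions and diacetyl occupies a third. Both can occur in kefir containing yeast, and on that setup the acid can remain undetected at a few hundred mg/L or more. Her inventory could gain one false identification and lose two real ones.

Laboratories do not all find this, and the column type does not make it inevitable. Her booking should therefore include a local check.

She should begin with separate vials of acetic acid, ethyl acetate and diacetyl, overlaying their spectra to find shared positions. Next, she should obtain independent acid concentrations and inspect similar kefirs containing at least as much as the sample in question. If these lack the pattern, she can tentatively transfer peaks to ethyl acetate or diacetyl, but only where her own standards match. Simply finding acid in the liquid does not tie it to the peaks.

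She should then test the response by running one kefir with and without added acid at matched pH. Doubling the assayed concentration is a reasonable start. Anything that stays the same size is not measuring acid, while growth by itself does not rule out a second compound underneath.

Hardware changes are needed only if peaks overlap. For diacetyl, she should heat the drift tube if the instrument permits, which shortens its drift time and draws it away from the acid. About 120 °C is the setting to start from, with all three standards repeated because it is not established for every instrument. Where overlap with either compound survives, or she cannot heat, a polar column is the first option to try.

Her routine is approved once the standards separate and the acid responds in kefir. Before then, she should list unresolved peaks as unassigned and quote the independently measured acid.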